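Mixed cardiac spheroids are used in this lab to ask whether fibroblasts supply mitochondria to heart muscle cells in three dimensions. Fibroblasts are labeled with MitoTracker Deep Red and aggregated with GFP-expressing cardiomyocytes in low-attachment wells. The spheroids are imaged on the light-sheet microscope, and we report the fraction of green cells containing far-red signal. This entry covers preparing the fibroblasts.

Far-red cardiomyocytes arise both from transferred mitochondria and from dye that rinsed fibroblasts keep releasing.

1. Stain a day before aggregation, rinse with PBS and wash five times, to clear extracellular dye.
2. Rest the attached fibroblasts in dye-free medium for 24 hours. This is the essential step, because leakage outlasts a brief rest.
3. Harvest and wash the pellet twice, so released dye stays behind.
4. Expose cardiomyocyte-only spheroids to filtered medium conditioned by rested fibroblasts for the assay's duration. They should remain dark. Check every time, since evidence for this interval covers few cell types.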